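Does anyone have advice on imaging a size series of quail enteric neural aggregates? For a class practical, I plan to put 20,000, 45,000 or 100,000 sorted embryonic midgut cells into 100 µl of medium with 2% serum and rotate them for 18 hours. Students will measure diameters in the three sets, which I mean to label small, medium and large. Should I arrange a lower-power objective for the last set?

Expect your last set to contain the smallest aggregates. Your inputs correspond to 0.2, 0.45 and 1.0 million cells/ml. The first two will look similar in size, since diameter changes little across 0.17–0.5 million. By 0.67 million the aggregates are smaller and much more numerous, and at 1.0 million they are smaller again. Competition between early clusters and exhaustion of the medium are both possible explanations, but neither is confirmed.

If you want students to see that effect, keep your inputs and prepare to image lots of small objects. Have them count each whole sample, as cell input alone won't reliably predict aggregate number.

For a series of increasing sizes, vary the time. Make one suspension at 0.3 million cells/ml, put 100 µl in every tube, and rotate them all at the same speed. Mean diameter goes on increasing for at least 48 hours, though the spread widens and the sets may overlap. For your practical, use 30,000 cells throughout and fix sets at 18, 32 and 48 hours.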